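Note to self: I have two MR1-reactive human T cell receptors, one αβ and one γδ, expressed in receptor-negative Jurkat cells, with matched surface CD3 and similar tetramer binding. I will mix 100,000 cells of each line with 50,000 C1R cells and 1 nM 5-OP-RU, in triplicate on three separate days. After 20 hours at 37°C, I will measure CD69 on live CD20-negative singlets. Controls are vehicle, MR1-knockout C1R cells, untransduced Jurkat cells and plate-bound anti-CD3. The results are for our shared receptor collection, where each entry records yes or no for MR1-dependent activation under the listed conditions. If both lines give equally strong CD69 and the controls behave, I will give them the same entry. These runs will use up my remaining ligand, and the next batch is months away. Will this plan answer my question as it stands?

The entry has to say whether each receptor supports MR1-dependent activation under the listed conditions, so I need to know that any CD69 comes from the Jurkat cells and requires both the receptor and MR1. C1R cells could contribute signal, but gating on live CD20-negative singlets removes them and their conjugates. Untransduced Jurkat cells will reveal activation that bypasses the introduced receptor, and knockout C1R cells will reveal recognition of something other than MR1. Anti-CD3 will show that both transduced lines can respond.

Equal CD69 need not mean equal sensitivity. 5-OP-RU is very potent, and twenty hours gives CD69 time to reach a plateau, so a weaker receptor could catch up with a stronger one. Matched CD3 and similar tetramer binding do not exclude that. Would it make either entry false? Both receptors would still activate at 1 nM under these conditions, which is all the collection records. A titration would spend scarce ligand on a ranking that nobody has requested.

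The receptors might also recognise MR1 differently. Some γδ receptors bind it with little regard for the ligand, so that line could respond to C1R cells with vehicle alone. My vehicle wells would show this, and loss of the response with the knockout would still establish MR1 dependence. The entry does not claim that 5-OP-RU is required or that the two receptors dock in the same way.

Ligand decay could matter for a negative result, since 5-OP-RU is unstable in water. It cannot explain away strong, MR1-dependent responses in both lines, however, and three separate days give reasonable protection against one bad dilution or an unhealthy culture. I cannot find a plausible route to a false yes that these controls leave open.

I am confident that the plan answers my question, and I will run it as written. If both lines respond strongly and the controls behave, both will be entered as yes, with the conditions listed. That is a sound use of the remaining ligand.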